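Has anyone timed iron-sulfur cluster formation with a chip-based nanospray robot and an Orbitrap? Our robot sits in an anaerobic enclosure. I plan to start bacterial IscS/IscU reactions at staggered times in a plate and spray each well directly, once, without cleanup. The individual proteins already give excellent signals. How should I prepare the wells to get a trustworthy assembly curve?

Most people would fill the wells with ammonium acetate, then add extra IscS when little happens. However, acetate inhibits assembly, and surplus enzyme clutters IscU with sulfur adducts. Your wells react in the spray buffer just as a syringe would.

Use oxygen-free 200 mM ammonium formate, pH 8.0, with one IscS per fifty IscU. Some inhibition remains, so first compare initial slopes by anaerobic circular dichroism against an otherwise identical reaction in 50 mM Tris, 150 mM NaCl, pH 8.0. Check your plate series against the optical formate curve, and label the rates as specific to formate.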